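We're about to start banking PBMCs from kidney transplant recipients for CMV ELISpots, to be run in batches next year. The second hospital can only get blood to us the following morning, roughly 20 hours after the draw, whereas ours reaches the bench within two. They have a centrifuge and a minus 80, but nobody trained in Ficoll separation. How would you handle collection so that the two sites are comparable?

I'd collect into sodium heparin CPT tubes at both hospitals, spin them on site, and finish processing everything in your lab the next morning. The main problem with overnight blood is that activated granulocytes contaminate the PBMCs and suppress spots. CPTs put them behind a gel barrier without any Ficoll skills.

Check that their centrifuge has a swing-out rotor that takes the long tubes. Spin within two hours at 1,500 to 1,800 g for 20 minutes at room temperature, invert to mix the cells into the plasma, and ship in an insulated box at 18 to 22°C. Hold yours identically, aiming for 20 to 24 hours at both sites. Freeze in 10% DMSO and move to liquid nitrogen within a few days. I wouldn't bank in their minus 80, because months there cost function.

If CPTs are impractical, hold heparinised blood overnight at both sites, diluted 1:1 in RPMI, and deplete granulocytes during separation. If weak responses are central to the study, training their staff on SepMate tubes and freezing the same day at both sites is worth the effort.

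Before banking, compare immediate and delayed processing on split draws from six to eight seropositive people, including recipients, whose cells may tolerate delay less well. Record draw, spin and freeze times throughout. Next year, balance sites across plates, keep each patient's samples together and include a reference PBMC aliquot.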